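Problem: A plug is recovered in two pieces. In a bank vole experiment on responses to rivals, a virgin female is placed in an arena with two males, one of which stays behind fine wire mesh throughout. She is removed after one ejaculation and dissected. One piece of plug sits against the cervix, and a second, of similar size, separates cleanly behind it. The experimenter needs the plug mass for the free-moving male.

Weigh both pieces and assign their sum to the free-moving male.

Ownership becomes a problem when two males have ejaculated into the same female. The cervical piece can then contain material from both, even if it separates cleanly, and individual masses cannot be recovered by weighing. Here the rival stayed behind mesh and the female had not mated before. All the material came from one ejaculation by one male, so the plug has simply broken.

Check the tract and the dissection dish for remaining fragments. Remove any adhering tissue, blot the pieces as you would an intact plug, and weigh them promptly so that they do not dry out. Record the position and mass of each, then enter the total as that male's plug mass, with a note that it was recovered in two parts.

Include this value in the planned analysis alongside those from intact plugs. The break gives no reason to exclude the trial or repeat the mating, and the measurement needs no further confirmation of origin.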